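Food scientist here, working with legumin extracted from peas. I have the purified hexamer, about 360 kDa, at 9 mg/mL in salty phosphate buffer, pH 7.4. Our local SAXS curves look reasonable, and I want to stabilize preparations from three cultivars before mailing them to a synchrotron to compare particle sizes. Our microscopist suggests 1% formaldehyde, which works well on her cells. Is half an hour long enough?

**Best answer:** Even ten minutes at that strength can aggregate purified protein, so you could end up ranking cultivars by how readily they clump. Her cells are probably protected by internal crowding.

Switch to BS³, which at 1-10 mM tends to leave SAXS profiles unchanged for up to an hour. Make it fresh in your phosphate buffer and try 1 mM for 30 minutes. That is a 40-fold excess over hexamer, from mM × kDa ÷ mg/mL. Finish by adding Tris, pH 8, to 20-50 mM.

Only a handful of proteins support those numbers, so try several times locally and keep the shortest that gives enough linked subunits on SDS-PAGE. For each cultivar, compare treated and untreated curves after matched buffer subtraction. Discard conditions that add signal below about 0.5 nm⁻¹ or wash out the minima.

If formaldehyde is your only option, 0.1% largely preserves shape for 10-20 minutes. Quench it with 500 mM Tris, pH 8, before shipping.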